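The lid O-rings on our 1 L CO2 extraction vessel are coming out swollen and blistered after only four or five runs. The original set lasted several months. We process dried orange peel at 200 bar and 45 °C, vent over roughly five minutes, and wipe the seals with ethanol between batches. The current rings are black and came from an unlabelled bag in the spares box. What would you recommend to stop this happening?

This looks like rapid gas decompression damage: CO2 dissolves in the rubber and blisters it during venting. The spares are probably the wrong compound, so stop using them, as they could fail under pressure.

1. Order the manufacturer's original seals, or decompression-resistant rings of about 90 Shore A, confirmed for CO2, limonene and ethanol. Avoid EPDM, which swells in orange oil.
2. Vent over 20 to 30 minutes, going slowest below about 80 bar.
3. Wipe off peel oil promptly and let the ethanol dry before reassembly.

Swelling that subsides overnight points to CO2, while an unused spare swelling in orange oil shows chemical incompatibility too. If the correct rings also fail, ask about spring-energised PTFE seals for your lid.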